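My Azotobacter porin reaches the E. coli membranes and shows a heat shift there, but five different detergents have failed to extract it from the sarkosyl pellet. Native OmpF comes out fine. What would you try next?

I'd skip the sarkosyl and extract total membranes before trying a sixth detergent. The heat shift suggests a folded barrel, and sarkosyl can leave a foreign porin insoluble in detergents that would otherwise extract it. This varies by porin, so compare small portions with and without sarkosyl.

Rotate overnight at 4 °C in 20 mM Tris, pH 8, 150 mM NaCl with 5% Elugent or 1% Zwittergent 3-14, then spin at 100,000 × g for an hour. Blot equivalent amounts of supernatants and pellets, boiled and unboiled, including the sarkosyl wash. Nickel and gel filtration can clear inner membrane proteins later. Pilot any tag cleavage, since Zwittergent can inactivate TEV.

A cell wall anchor could also hold it back, especially if it has an OmpA-like domain. Treat fresh envelopes with 0.5 mg/mL lysozyme in Tris, pH 8, with 5 mM EDTA for an hour at 37 °C. Add 2% Zwittergent 3-14 and 0.5 M NaCl for another hour, then spin, alongside a sample without lysozyme. Remove EDTA before any nickel column.

If the stubborn material mostly runs unfolded, you have cosedimenting aggregates. Induce gently at 20 °C, or fall back on refolding from urea into LDAO.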